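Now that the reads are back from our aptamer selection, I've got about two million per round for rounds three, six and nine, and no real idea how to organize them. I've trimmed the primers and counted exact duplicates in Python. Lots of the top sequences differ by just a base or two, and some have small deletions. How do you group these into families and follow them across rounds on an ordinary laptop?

I'd cluster the sequences by Levenshtein edit distance, which handles deletions as well as substitutions, and do it once on all three rounds combined so that each family keeps the same identity throughout. A laptop can manage this easily once you set the rare sequences aside.

First, make one pandas table with a row per unique sequence and a count column for each round. Convert counts to reads per million using each round's total before filtering. Keep sequences within a few bases of the expected length and with at least five to ten reads in any one round, then sort by their highest abundance.

Take the top sequence as a seed, assign everything within a set distance to its family, and repeat with the most abundant unassigned sequence. The RapidFuzz package makes these comparisons fast. For a 40-base random region, start with four edits, then try three and six to check that the main families hold steady. A histogram of distances from a top seed usually shows a clear gap between relatives and unrelated sequences, and your cutoff belongs in that gap. Afterward, match the rare sequences against your leading seeds to recover their counts, especially in round three.

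Sum the reads per million for each family in each round, and plot the top twenty on a log scale. Calculate enrichment from three to six and from six to nine, adding a pseudocount for zeros and distrusting ratios built on a handful of reads. Align each interesting family with MAFFT to see the conserved positions. Rare variants that simply track their parent are often PCR or sequencing errors, while those gaining on it may be improvements.

If you'd prefer a ready-made tool, FASTAptamer does counting, clustering and enrichment. MEME run on the seeds can find short motifs shared by otherwise unrelated families. Finally, test ten or so candidates from different families, including fast risers, because the most abundant sequence often isn't the best binder.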